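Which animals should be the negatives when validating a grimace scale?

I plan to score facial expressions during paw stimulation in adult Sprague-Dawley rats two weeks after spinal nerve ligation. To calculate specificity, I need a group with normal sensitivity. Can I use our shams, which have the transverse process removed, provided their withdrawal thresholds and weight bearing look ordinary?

Those tests cannot establish that. In young male Wistars, at least some shams pass both at two weeks yet are hyperalgesic on the operated side. Labs report mixed results and your strain differs, so check before counting sham grimaces as false positives.

At baseline and endpoint, grade responses to above-threshold filaments from 0 (none) to 4 (licking or biting), using coded videos with faces and backs hidden. Compare the shams' signed changes with those of age-matched naive rats tested alongside them. Calculate specificity from the naive group, and report shams separately.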